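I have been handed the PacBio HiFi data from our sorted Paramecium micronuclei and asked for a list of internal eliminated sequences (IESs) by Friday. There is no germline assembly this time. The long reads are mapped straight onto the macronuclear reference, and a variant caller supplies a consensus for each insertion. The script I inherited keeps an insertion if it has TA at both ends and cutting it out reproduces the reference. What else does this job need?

I need the script's discards. However long the read, an aligner cannot anchor on a few retained bases between neighbouring IESs, so it reports one insertion. A single cut removes that spacer too, and I lose both elements.

At each rejected insertion, and each unexplained pile of clipped reads, I will look for two nearby reference TAs, then find the same TAs and spacer inside the germline consensus. I will record two IESs if both are TA-bounded, each reaches about 26 bp counting one TA, removing both reproduces the reference exactly, and individual reads agree.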